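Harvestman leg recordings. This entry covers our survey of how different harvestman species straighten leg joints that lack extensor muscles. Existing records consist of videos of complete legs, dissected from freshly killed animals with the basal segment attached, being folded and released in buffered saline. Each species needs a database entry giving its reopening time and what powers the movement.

Open the leg before entering "elastic," because retained hemolymph, pressurized by bending, can mimic a spring.

1. Film the complete leg to establish a baseline.
2. Remove the coxa (basal segment) and repeat the bend, since sudden slowing suggests lost pressure.
3. Cut halfway along both segments flanking one joint, leaving the ends unsealed. Rapid reopening now supports elasticity.
4. Repeat for every species, because similar movements can have different causes.

Support for this procedure is limited and cuts injure tissue, so confirm assignments by measuring torque across angles at controlled pressures.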